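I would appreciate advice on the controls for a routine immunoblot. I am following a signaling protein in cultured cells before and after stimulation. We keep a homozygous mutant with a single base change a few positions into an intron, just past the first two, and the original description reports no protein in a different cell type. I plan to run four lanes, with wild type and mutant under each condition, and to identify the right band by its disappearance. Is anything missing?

Add two lanes containing untreated and stimulated cells of your own type that carry a validated deletion. Also change your expectation: plan for a band, possibly weaker, in both of your present mutant lanes.

Your mutation may only weaken the splice donor. Normal splicing or an in-frame skip can then supply protein of about the usual size, even though none was seen in other cells. With only four lanes, you could dismiss the true band because it failed to disappear.

Check which possible products keep your antibody's epitope. Lyse all six samples in denaturing buffer and run them side by side, using duplicate membranes for total and phosphorylated protein. Judge absence from the total blot.

If the band vanishes only in the deletion, the mutant makes residual protein. Divide its loading-normalized signal by the wild type's to estimate how much, and adopt the deletion as your negative control. If the band persists everywhere, suspect cross-reactivity. If both mutants are blank while wild type is clear, your original control is suitable for these cells and this antibody.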